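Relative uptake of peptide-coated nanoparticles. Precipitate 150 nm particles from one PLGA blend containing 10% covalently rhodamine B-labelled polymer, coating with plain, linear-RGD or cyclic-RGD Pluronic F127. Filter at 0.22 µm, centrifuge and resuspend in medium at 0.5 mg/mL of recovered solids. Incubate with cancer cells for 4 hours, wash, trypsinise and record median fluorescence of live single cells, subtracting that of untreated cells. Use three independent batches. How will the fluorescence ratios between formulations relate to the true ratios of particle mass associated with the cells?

The rhodamine is covalently attached to the polymer, and all three formulations come from one blend, so they start with the same dye content per unit of PLGA. For coating or processing to distort the comparison, it would have to change brightness per milligram differently between formulations. There is little scope for that. Most of the dye lies within the 150 nm core, away from surface peptides, and RGD does not absorb at rhodamine's wavelengths. Filtration and centrifugation remove whole particles without selectively stripping their label, and dosing by recovered solids compensates for unequal losses. The peptides themselves contribute very little mass.

Subtracting untreated cells removes autofluorescence, while gating on live single cells excludes doublets and damaged cells. The fluorescence ratios should therefore closely match the true ratios of cell-associated particle mass, within the scatter of the three batches. A formulation giving twice the corrected median signal has delivered about twice as much to a typical cell, counting both internalised particles and any still bound to its surface.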